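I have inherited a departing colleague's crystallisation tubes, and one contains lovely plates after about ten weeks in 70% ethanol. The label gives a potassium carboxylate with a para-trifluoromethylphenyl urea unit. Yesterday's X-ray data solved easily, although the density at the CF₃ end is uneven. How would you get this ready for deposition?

Normally one would fit two CF₃ rotamers, but that trusts a ten-week-old label. In aqueous ethanol the group may have become a carboxylic acid, which partial fluorines can mimic. This rests on scant precedent, so make two checks.

Calculate a map with the terminal atoms left out, looking for just two peaks, about 123° apart, around a trigonal planar carbon. Then measure accurate negative-ion masses for the tube's liquid and a washed plate, looking for the expected value minus 23.998 Da. If conversion is confirmed, refine and deposit the carboxyl compound. Fit rotamers only if the checks support CF₃.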